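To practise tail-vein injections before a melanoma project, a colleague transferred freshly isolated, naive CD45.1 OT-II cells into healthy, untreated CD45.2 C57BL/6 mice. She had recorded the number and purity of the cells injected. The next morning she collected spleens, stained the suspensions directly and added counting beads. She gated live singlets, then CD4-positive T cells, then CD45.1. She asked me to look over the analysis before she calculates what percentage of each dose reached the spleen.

A quick count through a CD4 gate would miss donors if a substantial share lacked CD4, but there is no reason to expect that here. The problem arises when activated cells spend days in tissue with persistent antigen, such as a tumour. There, a CD4-negative population with greater killing activity and less cytokine co-production can appear, and donors must be defined by congenic marker first.

Her cells were naive and spent one night in mice with no ovalbumin. They were not restimulated before staining either. Her gate is appropriate, and I told her to finish the calculation in the usual way.

1. Keep the existing sequence of live singlets, CD4-positive T cells and CD45.1. Set the last boundary on spleen from an uninjected mouse, because a little background matters when donors are rare.
2. Check that each file contains enough donor events. About 100 events give a counting error of roughly 10%, and about 400 halve that.
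3. Calculate donors per tube by dividing donor events by bead events and multiplying by the number of beads added.
4. Divide that figure by the fraction of the spleen suspension stained to obtain donors per spleen.
5. Work out the true dose by multiplying the viable cells injected by the fraction that were OT-II CD4 T cells.
6. Divide donors per spleen by that dose and multiply by 100. Report each mouse separately, alongside any notes on leakage or resistance during injection.

She should expect to recover only a minority of the dose, since naive cells also travel to lymph nodes and some are lost in processing. Consistency between animals is the useful guide to her technique, and an unusually low value is a reason to look at that injection. These data need no regating, correction factor or extra functional assay, so I approved the analysis as she had set it up.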